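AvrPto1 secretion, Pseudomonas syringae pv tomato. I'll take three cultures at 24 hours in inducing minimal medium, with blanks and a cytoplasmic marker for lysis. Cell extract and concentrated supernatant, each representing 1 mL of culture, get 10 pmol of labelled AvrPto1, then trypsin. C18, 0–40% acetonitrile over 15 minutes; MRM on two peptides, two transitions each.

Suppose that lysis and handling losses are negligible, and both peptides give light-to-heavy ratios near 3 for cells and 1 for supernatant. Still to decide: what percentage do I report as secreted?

Report about 25% as secreted. With 10 pmol of standard in each sample, a ratio of 3 means 30 pmol in the cells and a ratio of 1 means 10 pmol in the supernatant. Both represent 1 mL of culture, so no volume correction is needed, and the secreted share is 10/(30 + 10).

Could an unrelated peptide in a crude digest on this short gradient be inflating the light signal? It would have to co-elute with the heavy standard and match the precursor and fragment masses. That can happen for one transition, but it would normally make the two peptides disagree. To mislead here, separate interferences would have to inflate both peptides by about the same factor, and be large enough to rival picomole amounts of target. The agreement between peptides in both fractions makes that very unlikely.

Calculate the percentage for each of the three cultures, then give the mean and standard deviation as the share of total AvrPto1 that is extracellular at 24 hours.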